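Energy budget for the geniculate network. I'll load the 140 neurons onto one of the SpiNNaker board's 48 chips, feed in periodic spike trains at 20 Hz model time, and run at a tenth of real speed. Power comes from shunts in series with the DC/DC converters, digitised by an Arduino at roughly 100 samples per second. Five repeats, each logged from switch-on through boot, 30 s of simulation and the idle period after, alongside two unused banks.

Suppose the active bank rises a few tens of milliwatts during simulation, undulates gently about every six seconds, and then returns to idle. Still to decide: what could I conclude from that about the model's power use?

SpiNNaker cores wake for timer ticks and spikes, then sleep, so power above idle reflects the work of simulation. Could periodic drive explain the undulation? At tenth speed, input arrives twice per real second, about twelve times faster than the ripple. A beat with the sampling clock is possible, but either way, 30 s covers about five cycles and the mean barely changes.

I can conclude that this network costs a few tens of milliwatts above idle at this speed and drive. I'll subtract post-run idle, check against the unused banks and average the five repeats. A 30 mW rise would mean roughly 0.3 J per model second.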